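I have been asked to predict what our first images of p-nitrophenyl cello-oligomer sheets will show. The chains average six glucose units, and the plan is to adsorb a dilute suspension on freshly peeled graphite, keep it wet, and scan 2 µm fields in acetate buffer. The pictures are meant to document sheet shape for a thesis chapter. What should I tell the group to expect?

Upright chains at 0.5 nm per unit, plus a label, suggest plates 3 to 4 nm thick. But that describes the particle alone, and we will see it stuck to something. An assembly's appearance can vary with what it rests on, probably because contact rearranges it or because only some forms adhere.

For this material, graphite is known to give soft, round features roughly 200 nm wide and 3.5 nm high, with bad tracking and line artefacts. I can't be sure how much our dilute loading will deposit. If we do see those features, they will match my arithmetic nicely, and the chapter could present unreliable circles as the product's shape.

I'll recommend hydrophilic mica instead, where we should find rigid sheets about 4 nm thick among taller aggregates. I'll also change the deposition, because the dilute, always-wet route is untested. The one known to work uses 60 µL at 4 mg/mL in water on 1 cm², dried for 16 hours, rinsed and rehydrated in acetate. Our captions should say that the sheets were dried and rehydrated on mica.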